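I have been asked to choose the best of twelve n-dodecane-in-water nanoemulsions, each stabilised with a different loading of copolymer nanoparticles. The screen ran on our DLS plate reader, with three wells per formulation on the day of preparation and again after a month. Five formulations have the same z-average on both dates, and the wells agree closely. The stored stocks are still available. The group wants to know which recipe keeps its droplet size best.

Each well's reading arises from light scattered by all its droplets together, reduced to one average. With a slightly soluble oil like this, that average can stay put while Ostwald ripening widens the distribution. My five apparent winners could therefore be ageing quite differently, however well the wells agree.

I'll export the polydispersities first and treat any clear rise as broadening. For the ranking, though, I need analytical centrifugation, which sorts droplets by size before detecting them. The old stocks have no centrifuge baseline, so I'll remake the five and run replicates fresh and weekly, starting at 1% v/v in 2 mm cells and stepping from 500 to 4000 rpm.

Creaming velocity v gives d = √[18ηv/(Δρa)], with aqueous viscosity η, density difference Δρ and centrifugal acceleration a. I'll overlay the volume-weighted cumulative curves and compare means, coarse tails and, above all, distribution standard deviations against replicate scatter. The high loadings deserve a close look for second populations, since they may coarsen faster. I'll recommend the recipe whose whole distribution changes least.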